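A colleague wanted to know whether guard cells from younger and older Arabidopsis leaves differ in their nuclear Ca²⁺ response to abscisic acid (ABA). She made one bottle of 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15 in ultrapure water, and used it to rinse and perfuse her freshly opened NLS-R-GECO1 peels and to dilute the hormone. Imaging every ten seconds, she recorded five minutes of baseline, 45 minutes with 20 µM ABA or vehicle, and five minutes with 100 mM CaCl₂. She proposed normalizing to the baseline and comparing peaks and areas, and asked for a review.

Nuclear baselines can mislead when they are recorded in opening buffer containing CaCl₂. As little as 20 µM can provoke fluctuations that pass for hormone responses, even alongside 50 mM KCl. Her bottle contained no added calcium, however, and it supplied the rinse, the baseline and the treatment. That source of background is absent, so her recordings can be analyzed as she proposed.

She should begin by outlining each nucleus and extracting its mean fluorescence in every frame, checking that it stays in focus. The closing calcium treatment shows which nuclei have a functioning sensor. A nucleus that ignores ABA but brightens at the end is a valid nonresponder and belongs in the analysis. One that stays dark throughout cannot be interpreted.

Next, she should average the 30 baseline frames to obtain F₀ for each nucleus and convert its trace to y = (F − F₀)/F₀. A rise and fall of at least 0.5 counts as one peak. Her vehicle recordings will show whether that cutoff sits comfortably above the noise.

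Because ABA peaks vary in shape and spacing, she is right to report area as well. For each pair of neighboring frames, she should calculate (y₁ + y₂)(t₂ − t₁)/2 and add these values across the 45-minute treatment. The last five minutes must stay out of both measures, since they only test the sensor.

Finally, she should compare ABA with vehicle within each leaf age, and then compare the size of that effect between ages. Nuclei from one plant are not independent replicates, so she should summarize by plant or account for that grouping in her statistics.

The review recommends going ahead with the existing data. She has no need to change her buffer, add a chelator or repeat the imaging.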